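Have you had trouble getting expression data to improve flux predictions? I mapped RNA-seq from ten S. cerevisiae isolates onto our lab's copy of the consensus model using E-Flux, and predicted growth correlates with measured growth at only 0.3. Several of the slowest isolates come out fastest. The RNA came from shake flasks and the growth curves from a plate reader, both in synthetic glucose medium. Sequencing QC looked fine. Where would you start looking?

I'd start with whether the model is rewarding respiration. Yeast in excess glucose mostly ferments, but FBA favors the higher yield of respiration, so a slow isolate with more respiratory transcripts can come out fastest. Disappointing results are common, and expression methods often do no better than parsimonious FBA in benchmarks. Also, with ten isolates, your 0.3 has a 95% interval of roughly -0.4 to 0.8, so the reversed isolates are your best clue.

The quickest test is to list predicted glucose uptake, oxygen uptake, ethanol production and the growth-limiting bounds for each isolate. Then work through these causes:

1. The model may be respiring too much. If the false winners make little ethanol, constrain glucose uptake and ethanol production with measured rates. Four or five supernatant samples during exponential growth will do.

2. The cultures may have been in different states. Flasks nearing glucose depletion induce respiratory genes, so check harvest ODs and look for high HXT6/7, ADH2 and HSP12. Resample any affected isolates at an OD around 0.5.

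3. Scaling or a few genes may be setting growth. Normalize across samples and use one scaling constant for all ten. Sum isoenzymes, take the minimum for complexes, and leave reactions without data unconstrained. Check whether limiting genes simply map poorly in divergent isolates.

4. The plate rates may be misleading. Clumping, settling and poor aeration can reorder isolates, so inspect the wells and remeasure two reversed and two well-predicted isolates in flasks.

5. Your model copy may carry old edits. Compare its bounds and growth with a fresh Yeast-GEM release, matching both to your medium, including amino acids.

As a control, shuffle expression values among genes a few hundred times and see whether the real data do better. If they don't, use parsimonious FBA with measured exchange rates, or an enzyme-constrained GECKO model if you need to predict overflow, and keep the RNA-seq for interpreting the differences.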